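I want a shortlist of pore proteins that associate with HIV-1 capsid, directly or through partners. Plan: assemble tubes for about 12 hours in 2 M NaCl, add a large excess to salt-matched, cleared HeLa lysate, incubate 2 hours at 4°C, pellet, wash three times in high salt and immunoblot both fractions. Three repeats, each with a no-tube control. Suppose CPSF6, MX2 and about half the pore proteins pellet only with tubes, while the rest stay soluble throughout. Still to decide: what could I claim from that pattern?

I could claim that a subset of pore proteins associates selectively with assembled HIV-1 capsid in HeLa lysate under these conditions, either directly or through partners. The ones that pellet only with tubes in all three repeats are my shortlist.

The no-tube control shows that they do not simply precipitate in 2 M NaCl or stick to the plastic. CPSF6 and MX2 are known capsid binders, so their recovery shows that the tubes present a surface that real partners recognise.

Could a large mass of tubes in high salt just trap or adsorb whatever is around? The no-tube control cannot answer that, because it has no comparable pellet, but the rest of the pattern does. Indiscriminate carry-down would put some of nearly every protein in the pellet. Instead, about half the pore proteins stay soluble, although they come from the same lysate, meet the same tubes and are readily detected in the supernatant. They serve as internal negative controls. The lysate is also cleared beforehand, and three washes should dilute trapped liquid to a negligible level. General trapping does not explain this result.

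Several hits may come down together as a subcomplex, with only one member touching capsid, or through a bridging factor. That fits the purpose of the list, since I want indirect partners too. I will describe the soluble group as showing no detectable association in this assay, because the salt needed to keep tubes assembled weakens electrostatic contacts.

I will run the experiment as planned, show soluble and pellet fractions side by side with the no-tube lanes, and note the proportion of each loaded. The wording for the result will be: "These nucleoporins selectively co-pellet with HIV-1 capsid tubes from cell lysate, identifying them as candidate direct or indirect capsid partners."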